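Some macrophages in mouse colon lack CD64, the surface protein normally used to recognise them, and carry dendritic cell markers. The standard sorting rule therefore counts them as dendritic cells, inflating the total. My takeaway is that a label proves exclusive only where someone has looked.

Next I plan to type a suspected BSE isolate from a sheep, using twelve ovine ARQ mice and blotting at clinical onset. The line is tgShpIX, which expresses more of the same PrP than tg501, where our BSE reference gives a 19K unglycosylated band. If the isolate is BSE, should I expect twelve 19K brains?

I would be carrying an identity rule into new surroundings, where other things may share the label. The new line is my colon, and 21K, supposedly scrapie's band, is my dendritic marker. I could count BSE as scrapie.

Goat BSE does give 21K in very roughly one positive tgShpIX mouse in six, despite uniform 19K in tg501. Expression or background may be responsible. For sheep material I can only suspect the same.

Another stain rescues the colon count, but I need other hosts. I'll test one homogenate in ARQ, ovine VRQ and bovine PrP mice, with BSE and scrapie references, and blot each brain separately. BSE should transmit least efficiently in VRQ mice, judged by fraction positive and survival. My sheep BSE reference will test that expectation.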